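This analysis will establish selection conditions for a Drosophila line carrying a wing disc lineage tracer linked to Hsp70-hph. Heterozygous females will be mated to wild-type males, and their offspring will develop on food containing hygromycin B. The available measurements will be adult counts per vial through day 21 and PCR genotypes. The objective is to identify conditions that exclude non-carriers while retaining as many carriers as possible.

Dose and induction will be evaluated jointly, because basal Hsp70 expression may leave no dose that spares only carriers. The cross and non-carrier controls will receive each dose, including vehicle, with and without 30-minute shocks at 37°C on days 1, 3, 5 and 7 after setup. Counts will be divided by vehicle counts from the same heat treatment. We will select the lowest dose giving no non-carriers and about 50% relative survival in the cross. Evidence for hph covers only one site, so unheated vials will establish this insertion's need for induction.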